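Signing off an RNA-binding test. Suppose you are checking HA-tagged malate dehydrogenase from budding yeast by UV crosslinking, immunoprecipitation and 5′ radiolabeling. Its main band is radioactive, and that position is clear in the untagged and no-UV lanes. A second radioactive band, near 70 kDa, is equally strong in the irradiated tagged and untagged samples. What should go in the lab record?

Record the enzyme as crosslinking to RNA, on the strength of its main band.

1. Note that this signal requires both tag and UV, because that makes it convincing.
2. Mark the 70 kDa signal as background, because it is just as strong without the tag. An extra band can represent a minor RNA-binding form of the protein when it reacts with the tag antibody and its label is missing from both controls. Your untagged lane rules that reading out.
3. File the images and sign off the hit as usual.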